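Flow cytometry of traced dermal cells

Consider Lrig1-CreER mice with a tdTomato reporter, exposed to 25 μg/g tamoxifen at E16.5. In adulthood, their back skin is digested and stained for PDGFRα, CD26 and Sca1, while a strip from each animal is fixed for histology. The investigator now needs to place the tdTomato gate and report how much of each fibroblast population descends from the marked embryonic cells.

A red event arises when a cell, or one of its ancestors, has recombined the reporter. Which populations turn red depends on induction efficiency. Sparse recombination marks chiefly dermal papilla and arrector pili. Efficient recombination marks these, papillary dermis, many dermal sheath cells, reticular fibroblasts and occasional Sca1+ cells in the adipocyte layer. Setting the gate on supposedly negative lower dermal cells can therefore cut away real signal.

1. Determine efficiency in a pilot litter, because the dose does not fix it.
2. Set the gate with reporter-negative skin, and measure leakiness in uninduced mice carrying both alleles. Retain animals with labelled lower dermal cells.
3. For each population in each mouse, divide tdTomato+ PDGFRα+ events by all PDGFRα+ events in that population.
4. Repeat the calculation by compartment on the fixed strip, since digestion erases position. Separate sheath cells from interfollicular fibroblasts, and mature adipocytes from adjacent stroma. The fat layer should be mostly unlabelled.
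5. Interpret markers by age. Sca1 identifies adult lower dermal fibroblasts, which no longer express Dlk1 protein. CD26 is papillary in neonates but stains most adult reticular fibroblasts, so a red CD26+ event need not be superficial.
6. Compare mice at one hair cycle stage. Current Lrig1 expression is rare among telogen fibroblasts but extends to nearly half in anagen.
7. When lineage separation matters, add an E16.5 Dlk1-CreER trace, which should remain in the lower dermis of adult telogen skin. Judge any treatment against identically induced vehicle controls before inferring movement or altered fate.

The expected distribution comes largely from sections of a few adults, with no controlled dose series, and perturbations may change it. Whether deep label reflects weak Lrig1 expression or later mixing is unknown. Establish the reticular fraction in your own material, particularly for young mice.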